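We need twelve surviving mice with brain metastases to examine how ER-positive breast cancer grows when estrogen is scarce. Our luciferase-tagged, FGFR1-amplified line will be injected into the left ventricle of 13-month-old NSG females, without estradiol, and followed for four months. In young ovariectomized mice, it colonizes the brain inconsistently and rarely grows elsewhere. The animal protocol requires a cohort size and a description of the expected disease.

Copying the young-mouse pattern into the protocol would wrongly predict an almost tumor-free body. With a similar line, most or all aged mice can develop extracranial metastases, and ovariectomy does little to change that.

Arterial injection distributes cells to many organs, and the host influences which deposits expand. Each aged mouse therefore faces three competing outcomes: measurable brain disease, a systemic humane endpoint, or age-related death.

Let s be the probability of reaching collection and p the brain incidence among those survivors. The expected yield is N × s × p, so N = k/(s × p). Provisionally taking s = 0.65 and p = 0.8, an expected twelve affected survivors require 24 mice after rounding up. If systemic endpoints lower s to 0.5, you need 30. Assuring that yield takes more.

These starting values rest on limited evidence, so refine both in an age-matched pilot. Declare substantial systemic disease as expected, and define its stopping criteria. Track head and body separately above tumor-free background, then confirm sites with blinded brain histology and ex vivo organ imaging.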